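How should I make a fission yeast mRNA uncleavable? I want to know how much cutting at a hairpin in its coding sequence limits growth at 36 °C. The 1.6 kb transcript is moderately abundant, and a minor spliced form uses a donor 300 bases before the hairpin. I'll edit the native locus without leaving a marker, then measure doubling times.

Best answer: People often fret about markers disturbing expression, but you won't be leaving one. Think instead about what replaces the hairpin, since removing a signal means writing new sequence. Other machinery reads that sequence too, and if it finds a fresh reason to discard the message, one loss replaces another.

Your transcript already offers a splice donor. Should the edit supply an acceptor, some RNA spared from cutting could be spliced and probably degraded, making cleavage look less important than it is. The evidence comes from one budding yeast gene, so in your organism this is a suspicion to test.

Even synonymous changes can create a decay route while fully blocking the intended one. Choose codons that introduce no pyrimidine followed by adenine and guanine, particularly after a pyrimidine-rich tract. Also delete a few codons, in frame, at the hairpin tip, and check that the shortened protein works. Confirm by northern blot that both alleles escape cutting, and look for new junctions by RT-PCR. If the substitution rescues less, disable the donor in both alleles and in wild type, which should close the gap if added splicing is responsible. Take your estimate from an allele without new junctions.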